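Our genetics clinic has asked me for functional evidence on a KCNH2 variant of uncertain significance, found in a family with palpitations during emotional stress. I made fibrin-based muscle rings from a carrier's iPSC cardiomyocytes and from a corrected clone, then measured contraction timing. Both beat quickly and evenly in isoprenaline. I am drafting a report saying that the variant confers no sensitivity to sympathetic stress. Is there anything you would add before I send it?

That report could falsely reassure the family, because it clears nerves you never tested. A KCNH2 variant can leave sympathetic neurons hyperexcitable, and their firing may disrupt muscle that beats more evenly under isoprenaline. For now, write: "Isoprenaline provoked no irregularity in neuron-free tissue; sympathetic triggering was not assessed."

Then budget twelve weeks. Grow sympathetic organoids from both clones, attach them to rings on day 40, and coculture for six weeks. You need carrier-only tissues, corrected-only tissues, and carrier neurons on corrected muscle.

After a resting trace, suppress cholinergic effects with 100 nM atropine and deliver 30 µM nicotine. The response may be fleeting, so calculate the interbeat-interval standard deviation over the first 30 seconds. Look for extra beats and a rise beyond that in corrected tissues. Persistence under 1 µM propranolol would not clear the neurons.

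Confirm that corrected tissues accelerate, list nonresponders, and check nicotine on rings without neurons. This approach has little validation beyond a couple of engineered variants, so offer it only as supporting research evidence.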